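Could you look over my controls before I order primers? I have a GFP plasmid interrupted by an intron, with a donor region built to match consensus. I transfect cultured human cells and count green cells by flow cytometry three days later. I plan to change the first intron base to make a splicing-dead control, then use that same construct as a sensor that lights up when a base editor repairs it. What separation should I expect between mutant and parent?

Expect much less separation than you need. Your mutant will probably give a substantial green population, possibly approaching the parent's. Changing either of the first two intron bases cripples natural genes, but your consensus flanks probably sustain U1 pairing, and with many plasmid copies even imperfect splicing can carry a cell over the gate. Turning this reporter off takes two hits.

1. Compare three elements with consensus: the last exon base, the donor dinucleotide, and intron positions three to six.

2. Predict from the combination. One donor change with intact flanks stays on. Two donor changes, or one plus an altered flank, turn it off. Altering both flanks can silence even a canonical donor.

3. Change both donor bases for your dark control.

4. For the sensor, pick a two-hit state that one edit converts to a tolerated one-hit state. The product need not be canonical. A suitable double mutant can serve adenine and cytosine editors, each repairing a different position.

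5. Clone several off candidates and their expected edited products. Transfect them into your cells without editor, alongside the parent and with a transfection marker. Keep pairs whose off state is at background and whose on state is strong.

6. Divide the percent positive with editor by the percent positive for the cloned on state, using identical gates. Report intensity too, since percentages can saturate.

7. Confirm that nickase or nuclease alone gives no signal.

8. Sequence edited reporters, then clone and test any bystander products. Edits in the neighboring exon can destroy fluorescence.

Do not skip step 5, because these rules rest on one overexpressed intron in two cell lines. A green population also does not establish normal brightness, splicing efficiency, or junction choice. Those need intensity and RNA measurements.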